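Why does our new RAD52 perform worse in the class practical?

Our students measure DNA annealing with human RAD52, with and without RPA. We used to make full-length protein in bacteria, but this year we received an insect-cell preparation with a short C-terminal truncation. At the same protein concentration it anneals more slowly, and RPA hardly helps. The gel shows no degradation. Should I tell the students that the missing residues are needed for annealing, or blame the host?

Neither explanation is established yet. Either host can yield both open and closed RAD52 rings, and truncation can raise the closed share. Closed rings tend to anneal poorly, gain nothing from RPA and bind ssDNA about ten times less tightly. A gel will not reveal them, and neither will intact mass or CD.

Put both stocks over Resource S, using a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 plus reductant. Open rings come off first, and holding the salt there for five column volumes lets you collect them separately. Ask a microscopy facility for EM class averages of each peak. That check matters because experience differs among labs, and closed rings are sometimes all there is.

After gel-filtering each pool, repeat the practical with equal concentrations of the same form, ideally open. Include magnesium, use strands near 70 nucleotides, and start with about 0.3 nM strands and RPA. Begin below one ring per strand, as too much RAD52 inhibits.

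If the stocks now agree, ring composition probably explains the difference. Otherwise, express both constructs in one host before crediting the residues.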